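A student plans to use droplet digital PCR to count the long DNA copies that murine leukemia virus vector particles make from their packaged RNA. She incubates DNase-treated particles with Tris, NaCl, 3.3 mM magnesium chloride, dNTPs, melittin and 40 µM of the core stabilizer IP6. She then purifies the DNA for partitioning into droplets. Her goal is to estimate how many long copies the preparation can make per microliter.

**What would her first count get wrong?** It would underestimate capacity. Droplets count accurately, but the preceding reaction lacks the millimolar ribonucleotides needed for efficient synthesis.

**What should she change?** She should repeat the incubation with neutralized ATP or CTP at 6.7 mM final. An unsupplemented tube will check the requirement, which is known from just one buffer system.

**Would another core stabilizer do as well?** She cannot assume so. GTP, UTP and excess IP6 all preserve cores without restoring full synthesis, so she must judge additives by DNA yield.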